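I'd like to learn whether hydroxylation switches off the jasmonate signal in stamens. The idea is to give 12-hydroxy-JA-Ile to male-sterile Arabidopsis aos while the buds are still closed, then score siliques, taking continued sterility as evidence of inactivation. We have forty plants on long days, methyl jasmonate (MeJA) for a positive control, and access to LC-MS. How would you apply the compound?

Your argument will rest on nothing happening after you treat an enclosed target. But an effect depends on both how much arrives and what it does there, so poor entry is easily mistaken for low activity. People who chemically modify the inner face of a membrane transporter see this: plentiful reagent inhibits only partly until sufficient detergent lets it through.

For you, the probable obstacle is the bud around the anthers. Your compound is polar and nonvolatile, so MeJA can't vouch for it, and you could credit hydroxylation with a loss of activity that never occurred.

In fact, unmodified JA-Ile essentially fails to restore fertility when sprayed, although MeJA works reliably. Choose your method with JA-Ile, therefore, before using any derivative. With at least six plants per group, compare two weeks of daily 500 µM sprays against application inside buds, including matched vehicle controls and separately housed plants given 440 µM MeJA. Expect the JA-Ile spray to fail. The bud route is untested, so judge it by recurring siliques, since whole-flower LC-MS can't establish effective delivery. If JA-Ile rescues, apply the derivative identically. Otherwise, try COI1–JAZ receptor binding with several JAZ proteins.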